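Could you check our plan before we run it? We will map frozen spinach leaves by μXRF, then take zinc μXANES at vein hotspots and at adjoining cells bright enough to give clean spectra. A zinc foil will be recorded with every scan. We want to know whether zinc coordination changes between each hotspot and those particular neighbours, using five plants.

Energy drift is the usual worry with small edge shifts, but your foil lets you correct it.

What catches my eye is that both groups are chosen for strong signal. Measurements with a common entry requirement share a blind spot, and mislead when their agreement is extended into it. In spinach, clean off-hotspot spectra can resemble hotspots while bulk XANES favours another ligand, probably because those points are still fairly zinc-rich. A claim about the whole leaf therefore needs a comparison of hotspots with bulk.

Your question, however, concerns only the places under the beam. Dilute tissue elsewhere may well bind zinc differently, but that cannot alter the difference between two locations that you measure directly.

Go ahead as planned. Fit each pair with the same standards, summarise the paired differences by plant, and report them for the hotspots and their bright neighbours.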